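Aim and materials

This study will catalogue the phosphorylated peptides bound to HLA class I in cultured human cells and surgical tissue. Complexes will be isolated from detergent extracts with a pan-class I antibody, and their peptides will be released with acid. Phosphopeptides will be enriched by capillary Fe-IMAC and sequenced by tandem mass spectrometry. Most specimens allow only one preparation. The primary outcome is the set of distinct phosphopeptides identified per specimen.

Cleanup will use hydrophilic interaction chromatography (HILIC). Conventional C18 desalting could shrink the catalogue in two ways, by failing to retain hydrophilic ligands and by passing along polymers and detergents that weaken ionization. HILIC also makes molecular-weight filters, and their losses, unnecessary.

**DNA removal.** To keep capillaries flowing, extraction buffer will contain 100 U/mL Benzonase and 2 mM MgCl₂. EDTA will be excluded because it deprives the enzyme of magnesium. Phosphopeptide standards will be added ahead of cleanup.

**Tip preparation.** A 10 µL bed of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) will be spun onto glass fiber at 350 × g. Binding solvent will consist of 20 mM ammonium formate (pH 3) in 90% acetonitrile. Beds will be rinsed with 0.5% formic acid, binding solvent, 200 mM ammonium formate and water, at 100 µL each, and equilibrated twice with binding solvent.

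**Cleanup.** Dried peptides will be taken up in 10 µL of 200 mM ammonium formate, diluted with 90 µL acetonitrile and applied. One 100 µL wash with binding solvent will precede two 100 µL elutions with 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid will be avoided here because it releases retained proteins. Enrichment input will be chosen after inspecting an aliquot for peptide abundance, polymer ladders and β2-microglobulin.

**Esterification.** Eluates will be dried, then dried twice from methanol. To prevent carboxylates from binding iron, they will be treated in a fume hood with 80 µL anhydrous 3 M methanolic HCl for 15 minutes, dried, and treated and dried again. Conversion should be nearly complete, and hour-long incubations would increase side products.

**Enrichment and searching.** Samples will enter Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Searches will specify +14.0157 Da on Asp, Glu and C-termini.

**Quality control.** Standards will verify esterification and apparent recovery, calculated as signal after cleanup divided by signal before. Reduced suppression can push this above 100%. Support for HILIC is limited and concerns total HLA peptides. Clean samples, or C18 run with trifluoroacetic acid, may show less difference, so an abundant specimen will be processed both ways.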